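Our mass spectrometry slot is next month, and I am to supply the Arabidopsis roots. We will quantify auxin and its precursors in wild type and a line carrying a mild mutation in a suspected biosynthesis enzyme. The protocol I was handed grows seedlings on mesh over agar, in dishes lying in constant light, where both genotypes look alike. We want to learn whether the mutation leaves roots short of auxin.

The choice that matters most comes before extraction. These conditions can mask a weak defect, so I could end up analyzing roots at their least affected. Ordinarily mild wei8 (taa1) develops wei8 tar2-like wandering and meristem collapse when plates stand upright for three days in the dark and then four under continuous light. Flat plates reveal much less.

I will pilot that upright schedule at about 22°C with wild type, wei8 and our line sharing plates. I will photograph them undisturbed, divide each root's vertical drop by its length, and examine propidium iodide-stained tips on the confocal.

The pilot matters because the enhancement is known largely from a single laboratory's images. Should wei8 look healthy, I will test other combinations of orientation and lighting and choose the one that best distinguishes it from wild type.

I will then grow the harvest batches in exactly that way and record the conditions with each sample. Unchanged auxin would speak only for those roots at that age.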